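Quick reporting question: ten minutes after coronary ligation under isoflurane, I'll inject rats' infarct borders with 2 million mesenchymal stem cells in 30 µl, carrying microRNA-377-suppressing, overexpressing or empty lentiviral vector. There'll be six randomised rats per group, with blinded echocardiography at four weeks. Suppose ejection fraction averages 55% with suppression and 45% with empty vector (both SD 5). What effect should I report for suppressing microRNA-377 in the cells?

An intramyocardial injection leaves a needle track and a small pocket of fluid and cells in the border zone, where the cells act mainly through secreted factors. Ejection fraction at four weeks therefore reflects the infarct, the injection, the cells and whatever you changed in them.

Could the needle and fluid account for some injury or repair? They could, but your empty-vector rats get the same needle, the same 30 µl and the same number of transduced cells at the same time after ligation. To create a gap between groups, the procedure would have to differ systematically between them, and here it doesn't. Chance variation in injection damage is already included in your SDs, so the comparison isolates the suppression construct.

Report an absolute improvement of 10 percentage points. With six rats per group and SDs of 5, the standard error of the difference is 5 × √(2/6), or about 2.9. On 10 degrees of freedom, that gives a 95% confidence interval of about 3.6 to 16.4 points and an unadjusted p of about 0.006. If your planned analysis compares both modified groups with empty vector, use its adjusted values.

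You could write: "At four weeks, ejection fraction was 10 percentage points higher in rats receiving microRNA-377-suppressed cells than in those receiving empty-vector cells (55 ± 5% versus 45 ± 5%, mean ± SD; 95% CI for the difference, 3.6 to 16.4; n = 6 per group)."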